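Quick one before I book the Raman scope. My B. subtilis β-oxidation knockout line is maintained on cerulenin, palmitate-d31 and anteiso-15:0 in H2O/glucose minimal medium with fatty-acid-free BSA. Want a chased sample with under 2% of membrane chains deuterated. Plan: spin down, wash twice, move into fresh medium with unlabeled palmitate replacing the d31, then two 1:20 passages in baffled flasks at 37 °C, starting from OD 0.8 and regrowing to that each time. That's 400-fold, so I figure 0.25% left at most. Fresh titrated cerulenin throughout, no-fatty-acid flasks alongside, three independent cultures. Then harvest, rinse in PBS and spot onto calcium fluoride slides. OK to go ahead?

Your arithmetic depends on the label being diluted by new growth, with no reservoir feeding it back. Two 1:20 passages, each returning to OD 0.8, give 400-fold growth, or about 8.6 doublings. Because anteiso-15:0 supplies a good share of the chains, the starting membrane is only partly deuterated, so the expected residue is below 0.25%.

The most obvious reservoir is palmitate-d31 carried over on BSA or stuck to cells. Two washes should remove most of the BSA-bound pool, and the remainder undergoes the same dilution while competing with fresh unlabeled palmitate. B. subtilis also has no substantial fat store to draw on. You would need roughly eight times your ceiling estimate to miss the target. Recycling of old chains cannot do that, since it only moves existing label around, and the knockout limits the breakdown that would spread deuterium into other molecules.

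Cerulenin escape would change the chain composition, but chains made from glucose and H2O would be unlabeled, and your fresh inhibitor and no-fatty-acid flasks cover that risk anyway. Poor growth after the switch is also unlikely, because you keep the branched chain needed for fluidity and change only the palmitate isotope. Since you passage by OD, a lag would cost time without reducing the dilution. Any spores or nongrowing cells could keep their label, but they too are diluted 400-fold and would appear only as rare outliers under the scope.

I am confident that the risk of exceeding 2% is small, and neither PBS nor calcium fluoride should interfere in the C–D stretching region. Go ahead as planned and book the scope.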